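How long must a plate stay empty before it means anything? Laboratory E. coli mutants that resist an antibiotic generally form colonies in two days, but those resisting sulfonamides grow slowly under the drug and need about a week. Any schedule built around quick responders risks discarding the slow ones.

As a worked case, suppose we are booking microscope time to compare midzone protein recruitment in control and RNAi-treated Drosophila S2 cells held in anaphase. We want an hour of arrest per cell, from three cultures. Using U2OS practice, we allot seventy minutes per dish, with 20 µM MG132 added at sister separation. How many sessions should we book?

The arithmetic assumes that a new system responds as fast as the old, and slower systems fail such deadlines. Each normal exit here would be an empty plate read too soon. MG132 acts late in S2 cells, probably through slow entry, so extra sessions would only multiply apparent failures. Extending the movie, unlike extending the incubation, recovers nothing.

The drug must precede onset by about 30–60 minutes. Mark many metaphase cells, add 20 µM, and retain those that separate in that interval. Allow at least two hours from dosing for each dish, plus marking time. No yield is established, so use the first session to confirm the window and count usable cells, then book the rest.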